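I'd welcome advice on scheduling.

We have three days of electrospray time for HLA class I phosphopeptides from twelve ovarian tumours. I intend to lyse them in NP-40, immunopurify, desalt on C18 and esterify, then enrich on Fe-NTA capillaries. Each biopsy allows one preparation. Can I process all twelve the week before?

Reply: That commits every specimen before you know what else survives your purification. Leftovers can cripple a sensitive readout. Removing human cells from blood cultures, for instance, can yield DNA that disables nanopores, probably through carryover.

Your likely leftovers are detergent and polymers, which pass through C18 and probably suppress ionisation. C18 can also lose hydrophilic peptides, so you risk twelve short lists with no second attempt.

Plan on hydrophilic interaction (HILIC) tips, loading in buffered 90% acetonitrile and eluting with 50% acetonitrile/0.2% acetic acid. Evidence is sparse, so first schedule a comparison with C18 on spare cells. Then process the tumours, lysing with 100 U/mL Benzonase and 2 mM MgCl₂ against DNA blockages, in batches small enough to stop both esterification rounds at 15 minutes.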